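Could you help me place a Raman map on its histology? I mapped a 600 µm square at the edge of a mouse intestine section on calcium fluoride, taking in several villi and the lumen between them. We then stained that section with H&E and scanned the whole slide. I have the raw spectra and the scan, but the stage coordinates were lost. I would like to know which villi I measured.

The usual approach clusters both images and maximizes mutual information (MI), but MI rewards any consistent pairing, including tissue lying on bare substrate. Windows rich in substrate can therefore beat the true site, even when background has its own class. Your score must penalize those pairings.

Label background 0 in both images. Threshold the Raman tissue-band intensity before normalization. In the scan, subtract the substrate color in optical density space and mark near-white pixels. Match pixel sizes, then run k-means on the foreground with eight Raman and ten stain clusters.

Search positions and rotations for the highest restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

MI includes label 0, m is the fraction of pixels that are background in exactly one image, and b is the fraction that are background in both. Start with α = 0.25, use one logarithm base, and drop the last term if b = 0.

Support for this comes from infrared imaging, so confirm that the villi overlap, m is small, and the site survives changes in α and cluster counts.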